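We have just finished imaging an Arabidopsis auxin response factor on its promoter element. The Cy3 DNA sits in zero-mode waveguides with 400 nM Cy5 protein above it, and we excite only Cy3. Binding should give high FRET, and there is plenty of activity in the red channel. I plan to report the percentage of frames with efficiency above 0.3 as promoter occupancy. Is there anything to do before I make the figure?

That percentage could overstate occupancy by including protein stuck to the waveguides. Such protein raises the red signal, and hence efficiency, even when you excite only Cy3. Real binding also dims Cy3, so build that into your calls.

After discarding donor blinks and bleaching, take each DNA's upper donor plateau median as its unbound level, D0. Multiply each frame's corrected acceptor intensity by the squared donor change: A × (D − D0)². Pick one cutoff per trace, above baseline noise and below the events where the channels move oppositely. Plot the percentage of frames exceeding it.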